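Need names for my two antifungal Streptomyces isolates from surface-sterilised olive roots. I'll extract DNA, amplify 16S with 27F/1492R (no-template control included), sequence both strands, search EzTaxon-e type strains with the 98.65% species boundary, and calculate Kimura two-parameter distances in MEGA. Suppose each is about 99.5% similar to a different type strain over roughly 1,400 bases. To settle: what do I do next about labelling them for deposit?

A similarity of 99.5% over 1,400 bases means about seven differences, comfortably above the 98.65% boundary. It is tempting to give each isolate the name of its top hit, but the boundary only works in one direction. Falling below it supports a different species, while exceeding it leaves the question open.

Does that matter here? Yes, because 16S is particularly conserved relative to species boundaries in Streptomyces. Many distinct species share more than 99.5%, and some have identical sequences. Each isolate will probably have several type strains above the cutoff, separated by only a few bases. Reading both strands makes the sequence reliable, but adds no resolving power, and Kimura distances just re-express the same few differences. Either isolate could belong to its nearest named species, a close relative or an undescribed species.

Species names would need genome comparisons with the closest type strains, using roughly 95–96% average nucleotide identity or 70% digital DNA–DNA hybridisation as the boundary. If genomes are out of reach, multilocus analysis of atpD, gyrB, recA, rpoB and trpB would narrow the placement considerably.

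The deposit need not wait for that, since the genus assignment is secure and names can be updated. Deposit each as Streptomyces sp. with its own strain code, recording the olive root source, 16S accession, closest type strain, percentage similarity and aligned length. Leave the species names off until the genome comparisons support them.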